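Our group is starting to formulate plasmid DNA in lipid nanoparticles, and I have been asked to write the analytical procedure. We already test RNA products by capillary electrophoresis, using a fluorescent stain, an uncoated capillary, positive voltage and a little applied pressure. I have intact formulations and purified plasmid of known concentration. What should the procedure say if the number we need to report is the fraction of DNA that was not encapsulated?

Stained DNA-loaded particles and free plasmid reach the detector at nearly the same time under positive voltage with pressure. Free mRNA resolves under those conditions, but your success with it will not carry over. A single peak would not demonstrate full encapsulation, and a peak at the plasmid position would include particle fluorescence.

Build the procedure around suppressed electroosmotic flow and negative polarity, which together let free DNA arrive first.

1. **Coat the wall.** Flush a 50 µm silica capillary, 40 cm overall and 30 cm to detection, for one minute with a dynamic neutral coating in place of NaOH.
2. **Introduce the buffer.** Use 25 mM Tris (pH 8.0) with a 1:10,000 dilution of SYBR Green.
3. **Stain and inject.** Supplement intact material with 10% by volume of 1:100 dye, and inject using 1 psi for 10 seconds.
4. **Separate the components.** Start at −10 kV and 0.6 psi forward, with 488 nm excitation and 520 nm detection. The approximate windows are 2–3 minutes for free DNA and 4–7.5 minutes for particles. Tune voltage relative to pressure if necessary.
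5. **Establish identity.** Require that added plasmid increases the leading peak proportionally.
6. **Release the total.** Before staining another aliquot, hold it in propanol for ten minutes at room temperature. Choose a concentration within 10–50% at which the transfer of signal into the leading peak levels off.
7. **Calculate the result.** Obtain both concentrations from matrix-matched plasmid curves, allowing for dilution. Percent free equals 100 × free / total. Raw area fractions read too high because the particles shield their DNA.

Include a validation section covering recovery, linearity and detection limits. Experience is confined to plasmid of around 3 kb in few formulations, and the leading peak may contain lipid-associated DNA that lies outside particles. Keep your existing procedure for free mRNA and for batch or ageing profiles, since negative polarity distinguishes particle subpopulations poorly.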